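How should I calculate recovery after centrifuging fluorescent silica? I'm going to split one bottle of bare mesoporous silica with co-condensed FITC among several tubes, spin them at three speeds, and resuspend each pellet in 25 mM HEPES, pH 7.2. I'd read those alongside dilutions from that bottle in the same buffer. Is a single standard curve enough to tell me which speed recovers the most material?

The usual approach is to read every tube against one curve, and its flaw is that it assumes a milligram of sample glows as brightly as a milligram of standard. That fails when bare FITC-silica is used to calibrate particles carrying adsorbed PEG-PEI, which are about 5 to 20 times dimmer in HEPES at pH 7.2. Such a comparison needs standards for each formulation.

Your samples and standards are all uncoated particles from one bottle, read in one buffer. The standards already match the samples, so a single curve is right.

Make a dilution series that spans your expected concentrations, and include a HEPES blank. Resuspend the pellets thoroughly in a known volume and read everything with the same settings. Fit the standards, then calculate each concentration as (signal − blank)/slope. Multiply by the resuspension volume to get the recovered mass, and divide by the mass you put in that tube. Compare those fractions across the three speeds and choose the one with the highest recovery.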